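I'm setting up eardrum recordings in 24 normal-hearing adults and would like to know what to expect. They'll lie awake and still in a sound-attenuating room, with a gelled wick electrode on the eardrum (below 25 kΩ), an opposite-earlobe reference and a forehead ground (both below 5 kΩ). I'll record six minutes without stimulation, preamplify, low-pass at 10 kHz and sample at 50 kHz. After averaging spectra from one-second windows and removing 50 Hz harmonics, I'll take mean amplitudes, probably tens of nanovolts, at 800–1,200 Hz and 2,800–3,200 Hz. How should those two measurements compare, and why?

I start with what is active near the eardrum in silence. Auditory nerve fibres fire spontaneously, and each spike contributes a waveform lasting about a millisecond. Summed over many unsynchronised fibres, these give a broad spectral hump near 1 kHz, with little power left at 3 kHz.

Could the heart or muscles create that hump instead? Cardiac energy lies mostly below 100 Hz, and the ear-to-ear montage rejects much of it. Muscle activity reaches higher but declines through the upper hundreds of hertz. Either would need an implausible secondary maximum to mimic the peak, although a muscle tail could add a little to the lower band.

I also wonder about electrode noise. At 25 kΩ, thermal noise is roughly 20 nV per root hertz, comparable to the expected readings. It is approximately flat, though, so it would reduce the ratio without reversing it, and averaging about 360 spectra makes a modest excess measurable.

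I expect the 800–1,200 Hz amplitude to exceed the 2,800–3,200 Hz amplitude in most volunteers and clearly in the group. The lower band should contain a broad peak, most likely from spontaneous auditory nerve firing, while the upper band mainly measures the noise floor. The exact ratio will depend on electrode placement and impedance.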